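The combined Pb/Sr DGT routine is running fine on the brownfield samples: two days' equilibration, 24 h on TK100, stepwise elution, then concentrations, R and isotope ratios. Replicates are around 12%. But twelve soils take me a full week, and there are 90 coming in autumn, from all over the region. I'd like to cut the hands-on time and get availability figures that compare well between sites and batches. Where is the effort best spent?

Spend it first on moving Pb availability to Chelex, then on larger, overlapping batches under fixed conditions. TK100 releases protons that can free sorbed Pb, inflating concentrations and R, sometimes severalfold. The excess varies with the soil, so it could distort your site ranking, and no single factor corrects it. Replicates of 12% are fine for soil, but won't reveal this.

1. Use Chelex with a single acid elution for routine Pb, which is quicker too. Keep TK100 for Sr and isotope ratios. Pair them on about ten contrasting soils to check the excess and whether Pb isotopes agree. Until then, treat existing TK100 Pb figures as upper bounds.

2. Drop R for routine samples. Porewater collection is laborious and adds its own error, while the Chelex DGT concentration is the availability figure you want. Keep R for about 15 contrasting soils.

3. Standardise wetness and temperature. Measure water holding capacity beforehand, wet by weight to the same percentage, and keep your current timings in an incubator at 20 °C.

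4. Include one homogenised control soil in triplicate and three blanks in every batch. Prepare several kilograms now, and investigate if it shifts by more than about 20%.

5. Start two batches of twelve each week, on Monday and Tuesday, retrieving on Thursday and Friday. Elute in racks with a dispenser and pool the instrument runs. Mix sites across batches so that drift can't mimic geography.

6. Use duplicates, with triplicates on every tenth soil, and measure isotopes on one eluate per soil or only where source matters.

Record pH throughout, since it will probably explain much of the variation between sites.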